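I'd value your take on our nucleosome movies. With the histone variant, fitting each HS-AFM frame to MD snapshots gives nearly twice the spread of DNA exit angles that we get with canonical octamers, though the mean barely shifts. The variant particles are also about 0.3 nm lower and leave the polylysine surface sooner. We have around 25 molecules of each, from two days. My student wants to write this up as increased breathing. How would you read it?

My first reading is that the variant is less firmly attached, and that extra motion is broadening the fitted angles. Increased breathing is plausible, but these data don't yet separate the two. Earlier detachment suggests a looser hold, and movement between scan lines distorts the outline, so fitting static snapshots can pick wrong conformations around the same mean. More breathing would usually also shift the mean or add a tail on the open side.

The other serious possibility is that some variant particles have lost an H2A/H2B dimer, making them lower and their arms freer. Check a native gel and look for two populations in the per-molecule heights. The 0.3 nm alone says little, since tip and force differences can produce that much, particularly if the samples were imaged with different probes.

Start with the movies you have. Compare core jitter and fit scores between samples, and see whether the extra spread survives among particles with equally steady cores. Trace the arms directly too, blind to sample, because a snapshot library that poorly covers the variant can give erratic assignments. Real unwrapping should lengthen the free arm as the angle opens, by about 3.4 nm per ten base pairs, ideally for several consecutive frames. That is your quickest discriminating test. Calculate the spread per molecule and plot it by day, since frames aren't independent and a few bad particles out of 25 could explain the result.

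If the variant outlines are more ragged, render canonical snapshots line by line, jittering position and orientation for each line until they look as ragged, and run your usual fit. If the spread nearly doubles, motion alone could explain your result. A classifier and denoiser trained on such images may then help, but check them on held-out nucleosome simulations first.

For the next round, image both samples with the same probe in alternating order, over at least three days and preferably two reconstitutions. Use two polylysine concentrations, say 0.001% and 0.01%, and see whether the difference persists when residence times are comparable. A salt titration with DNA end FRET, or restriction enzyme accessibility, would give you a check without a surface.

If arm length tracks angle and a solution assay agrees, I'd happily call it breathing. For now, your student can write that the variant shows a broader distribution of apparent exit angles on polylysine.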